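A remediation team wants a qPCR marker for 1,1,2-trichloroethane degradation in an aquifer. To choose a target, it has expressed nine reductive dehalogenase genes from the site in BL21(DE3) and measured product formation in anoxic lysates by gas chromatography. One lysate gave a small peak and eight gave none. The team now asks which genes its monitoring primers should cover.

Postpone primer design, because weak enzyme production in BL21(DE3) can hide real substrates and thus exclude useful markers. Express the genes from trc in DH5α, which can deliver considerably more activity even with native B12 transport. Include high-copy pRSFDuet carrying btuCEDFB, since it can roughly double cobalamin loading and activity despite the absence of T7 polymerase. Support for this ranking is limited, so verify it with a known dehalogenase, comparing product per amount of cells between hosts bearing identical plasmids. Then rescreen all nine, checking cobalt content before dismissing any candidate.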